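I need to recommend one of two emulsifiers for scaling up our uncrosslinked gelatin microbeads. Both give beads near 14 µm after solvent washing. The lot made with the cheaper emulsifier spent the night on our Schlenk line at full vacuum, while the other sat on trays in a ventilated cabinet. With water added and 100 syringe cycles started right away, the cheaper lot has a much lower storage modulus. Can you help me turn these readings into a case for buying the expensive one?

These readings cannot justify the purchase yet, because the lots also differ in how they were dried. Strong vacuum makes gelatin beads slower to take up water, even at room temperature. They then stiffen later during mixing, which could account for the gap you attribute to the emulsifier.

For a quick diagnosis, run both lots in triplicate with and without a 60-minute soak before the first stroke. Keep concentration, cycle count and syringe air identical. If soaking closes the gap, the cheaper lot was held back by slow hydration.

Base the purchase on fresh lots made with each emulsifier and dried side by side. Use shallow, ventilated trays at 25 °C, about 25% relative humidity and atmospheric pressure for 24 hours. Verify constant mass and keep both off the Schlenk line. Time a 20 µL water drop on each powder, aiming for about one second, then repeat your immediate mixing measurement.

Pay more only if the advantage survives matched drying. Either way, write those drying conditions into the scale-up specification so that nobody substitutes a vacuum dryer.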